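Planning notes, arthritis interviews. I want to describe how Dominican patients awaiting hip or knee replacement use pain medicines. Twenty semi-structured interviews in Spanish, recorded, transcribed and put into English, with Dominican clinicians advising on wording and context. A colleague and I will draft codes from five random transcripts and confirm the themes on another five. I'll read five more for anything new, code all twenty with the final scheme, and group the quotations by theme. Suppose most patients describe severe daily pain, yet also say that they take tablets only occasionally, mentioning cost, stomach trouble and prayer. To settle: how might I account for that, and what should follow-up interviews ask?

Severe pain and sparing tablet use fit together if each dose carries a price. Cost encourages saving tablets for the worst days, stomach trouble is a credible effect of anti-inflammatories, and prayer may make the remaining pain bearable.

If you do the final coding alone, your interpretation could shape which quotations land under which theme. To change the account, though, you would have to misread concrete statements about money and dosing across many interviews. That is unlikely with a jointly developed scheme and local advice. A second coder might move a few borderline passages. Translation matters a little more, since "tablets" could exclude injections, creams or teas, so check the Spanish, although those would probably add to the picture without overturning it.

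I would describe these patients as rationing medication, weighing relief against expense and harm while coping partly through faith. Occasional use should not be read as mild pain. In follow-up, ask what they took last week, including other remedies, and what prompted the last dose. Ask whether it worked, what it cost, what clinicians advised, and whether they fear dependence. Then ask what they would do if tablets were free, or gentle on the stomach, and whether prayer replaces a dose or accompanies it.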